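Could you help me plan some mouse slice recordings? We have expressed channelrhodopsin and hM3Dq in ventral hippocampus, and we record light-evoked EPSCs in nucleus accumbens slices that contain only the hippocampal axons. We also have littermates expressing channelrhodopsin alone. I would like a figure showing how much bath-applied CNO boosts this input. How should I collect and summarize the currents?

Each current arises when light depolarizes the cut axons and their terminals release glutamate. CNO therefore acts without the cell bodies that hM3Dq is known to excite, and Gq signaling at terminals can lower release. At rat ventromedial prefrontal inputs to basolateral amygdala, expect to lose roughly a third of the EPSC. Evidence is thin and laboratories disagree, so let your own synapse decide whether the figure shows a boost.

Hold cells at −70 mV in picrotoxin and evoke submaximal currents near 100 pA, using two flashes 50 ms apart every 30 seconds. After five stable minutes, add 10 μM CNO and average the last five minutes. Plot 100 × (CNO − baseline)/baseline and use a two-sided test.

Also divide the second EPSC by the first. If this ratio rises while the first current shrinks, release has probably fallen. Your littermate controls should show neither change. Compare the groups' drug-free ratios too, in case expression itself matters. Label the manipulation as activation only if transmission grows.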